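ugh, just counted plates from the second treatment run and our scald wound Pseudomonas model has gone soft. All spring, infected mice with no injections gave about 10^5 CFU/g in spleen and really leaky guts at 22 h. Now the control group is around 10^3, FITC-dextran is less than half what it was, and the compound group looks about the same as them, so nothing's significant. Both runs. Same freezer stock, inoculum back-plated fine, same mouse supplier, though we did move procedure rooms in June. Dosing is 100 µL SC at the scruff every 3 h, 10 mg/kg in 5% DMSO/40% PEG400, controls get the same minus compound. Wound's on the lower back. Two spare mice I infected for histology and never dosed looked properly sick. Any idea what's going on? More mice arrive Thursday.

My best bet is that your vehicle is treating the mice. Your spring animals and two sick spares had none, while both current groups get about 0.8 mL over 22 h. DMSO and PEG400 are anti-inflammatory and inhibit Pseudomonas growth at these strengths. Dosed this often, the mixture can reduce gut leak and spleen counts even from the scruff, and a matched control can't recover the masked drug effect. The volume could also act as resuscitation after a scald. The room move is less likely if the spares were done there, but check temperature and recovery warming.

Use Thursday's mice, once acclimatised, to compare no injections, saline and vehicle on the same schedule, with five or six each and identical baseline fluids and analgesia. Measure FITC-dextran and plate spleen and wound, since unchanged wound counts would point to reduced spread. Meanwhile, look at the spares' histology.

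If only vehicle protects, replace both solvents, as a weaker mix may still be active. Try 10 to 20% hydroxypropyl-beta-cyclodextrin, checking it in growth curves and against saline in infected mice. If saline protects too, fluid or handling contributes, so aim for 25 to 50 µL doses, less often if the half-life allows. If all three groups are mild, check bath temperature, contact time and burn depth.

Should the dosing have to stay, re-titrate the inoculum in vehicle-treated mice, with close endpoint monitoring, keep a saline group and size groups for a smaller effect. Don't write off the compound, because these runs left it little to improve.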